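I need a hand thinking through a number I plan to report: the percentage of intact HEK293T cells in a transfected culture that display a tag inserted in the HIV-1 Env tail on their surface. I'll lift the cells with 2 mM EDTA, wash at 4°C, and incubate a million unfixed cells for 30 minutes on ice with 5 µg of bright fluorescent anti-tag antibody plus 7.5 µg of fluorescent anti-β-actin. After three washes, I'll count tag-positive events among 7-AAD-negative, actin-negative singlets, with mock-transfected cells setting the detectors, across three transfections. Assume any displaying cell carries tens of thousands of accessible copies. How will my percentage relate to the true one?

The measured percentage will match the true one if displaying cells are reliably detected, non-displaying cells stay negative, and the gates retain intact cells of both kinds about equally.

Detection has a comfortable margin. Five micrograms of IgG is about 2 × 10¹³ molecules, whereas a million cells with roughly 50,000 copies each offer 5 × 10¹⁰ sites, an excess of several hundredfold. Tens of thousands of bright antibodies per cell should stand well clear of autofluorescence. EDTA spares surface protein, and the cold suppresses internalisation, so few displaying cells should be missed.

The main potential source of false positives is a leaky cell admitting antibody to the large internal Env pool. If anti-actin stained weakly, such a cell could pass the actin gate. It would also have to exclude 7-AAD, however, and a membrane that admits a 150 kDa antibody will readily admit a dye roughly a hundredth of that mass. A cell would need to be open during staining and then reseal before meeting the dye, which should be rare when everything stays cold. Weak actin staining would therefore cost a redundant safeguard without appreciably inflating the count.

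The gates could also remove expressing cells preferentially if Env makes them fragile. Cells already damaged in culture fall outside the stated denominator, so only selective loss during handling matters. HEK293T cells lack CD4 and should not form Env-driven syncytia, and gentle lifting is unlikely to destroy enough expressing cells to shift the proportion much.

The reported percentage should thus closely approximate the true percentage of intact cells displaying the tag, with ordinary compensation and a small background defined by the mock sample. It describes all intact cells in the culture, including untransfected ones, so it will vary with transfection efficiency and does not give the fraction of Env molecules with an exposed tail.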